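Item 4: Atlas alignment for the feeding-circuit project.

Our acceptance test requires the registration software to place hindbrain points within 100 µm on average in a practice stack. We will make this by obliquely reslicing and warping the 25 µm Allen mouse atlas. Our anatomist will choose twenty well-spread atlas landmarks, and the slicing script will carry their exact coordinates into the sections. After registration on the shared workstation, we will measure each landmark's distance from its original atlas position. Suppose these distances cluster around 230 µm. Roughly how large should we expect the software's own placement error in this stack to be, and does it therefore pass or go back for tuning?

What matters is whether anything besides the software contributes appreciably to those distances. If your anatomist had to identify each landmark again in the sections, the measurement would include human placement error, which could be substantial in the hindbrain. Here, however, the anatomist only selects the starting points, and the script carries their exact coordinates forward. Even a point slightly off its intended nucleus has a known correct destination, so there is no observer error to subtract.

Voxel size contributes very little. Rounding to a 25 µm grid shifts a point by at most 12.5 µm per axis, or about 22 µm in three dimensions. Even two such roundings, both in the least favourable direction, would leave more than 185 µm. Nor should you discount the oblique slicing and warping, since undoing them is the task being tested.

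Twenty landmarks are a modest sample, and neighbouring errors may be correlated. Yours are well spread, though, and distances clustering around 230 µm cannot be blamed on a few outliers. Sampling variation is very unlikely to conceal a true mean below 100 µm. Similar distances might reflect a shared offset, which could make the fault easy to correct, but the points would still be misplaced by that amount.

Finally, a stack made from the atlas lacks the tears and staining differences of real tissue. That limits how well it predicts performance on your experimental brains, but your acceptance criterion concerns this practice stack, for which you have the true answer.

Expect the software's own mean placement error in this stack to be about 230 µm, a little over twice your limit. It fails the acceptance test and should go back for tuning. I am very sure of that reading.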